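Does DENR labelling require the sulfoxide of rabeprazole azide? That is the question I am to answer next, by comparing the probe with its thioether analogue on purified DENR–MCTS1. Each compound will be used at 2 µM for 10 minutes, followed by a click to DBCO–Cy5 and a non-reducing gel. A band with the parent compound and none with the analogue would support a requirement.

I should add at least 1 mM N-ethylmaleimide (NEM) alongside each compound. A blank thioether lane means little beside the weak, blurry band that rabeprazole azide gives without capping. Despite the expected competition, DENR's zinc site still labels in NEM, and the band is stronger and tidier, going by appearance alone.

Blocking afterwards remains the rule for live cells. Which timing wins for purified complex is unsettled, so I'll also try an immediate quench, with dye-only controls throughout. Both compounds will get early NEM if it improves the parent's band over that quench, and otherwise I'll quench both promptly.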